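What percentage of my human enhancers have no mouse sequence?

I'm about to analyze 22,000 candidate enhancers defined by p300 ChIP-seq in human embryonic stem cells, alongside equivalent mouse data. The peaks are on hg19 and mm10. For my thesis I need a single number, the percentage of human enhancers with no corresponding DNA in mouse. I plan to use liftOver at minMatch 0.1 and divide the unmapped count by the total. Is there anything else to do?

Query Ensembl EPO on those assemblies too, and count only enhancers that neither source places. The two can miss different peaks, so liftOver alone may overstate your percentage. Accept EPO hits with at least one base aligned to a mouse base. Your fraction is 1 − (A + B − C)/22,000, with A and B each source's successes and C those shared. Since one-source hits could be wrong, examine a few hundred liftOver failures and some successes, requiring 10% aligned in both. If many failures map with matching flanking genes and shared placements agree, report the combined figure.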